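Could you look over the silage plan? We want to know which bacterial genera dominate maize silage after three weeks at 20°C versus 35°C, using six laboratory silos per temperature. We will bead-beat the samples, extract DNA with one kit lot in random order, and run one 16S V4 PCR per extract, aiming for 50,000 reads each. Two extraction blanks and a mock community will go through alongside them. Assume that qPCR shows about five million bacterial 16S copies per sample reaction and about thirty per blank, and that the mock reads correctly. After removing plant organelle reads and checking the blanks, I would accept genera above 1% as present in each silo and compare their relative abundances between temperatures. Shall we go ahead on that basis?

The question concerns dominant genera, so an artefact matters only if it could create or substantially shift an abundant group.

Reagent contamination is the first candidate. Thirty copies against five million is about 0.0006%, more than a thousandfold below the 1% threshold. Even if every blank copy belonged to one genus, it could not produce a false call. Appreciable transfer between samples is also unlikely with blanks this clean.

A single PCR per extract could matter if templates were scarce, but a genus at 1% starts with about 50,000 copies, making random amplification differences negligible. Replicate reactions would add little to six independent silos per temperature. Systematic extraction or primer bias is addressed by bead-beating and the correct mock result, while one kit lot and random order keep processing from tracking temperature.

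Maize chloroplast and mitochondrial sequences could consume reads. After three weeks of fermentation, bacteria usually predominate, and even losing 80% of reads would leave 10,000, with about a hundred for a genus at the threshold. That is ample for identifying dominant groups, although genera very close to 1% will naturally fall on either side. The same allowance for organelles in the qPCR count would leave contamination trivial.

DNA from dead cells could preserve some of the original plant community. However, bacterial growth during ensiling is normally large enough to dilute that starting material heavily. Early fermenters may still contribute DNA, but the proposed comparison is of relative sequence abundance at three weeks, and it makes no claim about current activity or absolute numbers. V4 also separates species poorly, which matters little for a broad comparison of genera.

None of these possibilities gives good reason to change the design, and confidence is high that it will identify the dominant genera and reveal any large temperature effect. The work should go ahead as written.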